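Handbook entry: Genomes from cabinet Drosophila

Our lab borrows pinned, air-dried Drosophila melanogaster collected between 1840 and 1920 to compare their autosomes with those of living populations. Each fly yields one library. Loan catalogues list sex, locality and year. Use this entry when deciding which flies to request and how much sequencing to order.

1. Ask for males. Even a 1 mg fly can suffice, because preservation apparently outweighs mass.
2. Resist picking big females for their extra tissue. They give most weak libraries, perhaps because slower drying prolongs decay.
3. Budget for weak libraries numbering 0.1 × males + (0.33 to 0.5) × females, and divide the reserve proportionally so that it follows the risk.
4. Before committing funds, compare the sexes' insert lengths, mapping and duplication within each collection in a shallow run. Experience elsewhere is mixed, so your loan may behave differently.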